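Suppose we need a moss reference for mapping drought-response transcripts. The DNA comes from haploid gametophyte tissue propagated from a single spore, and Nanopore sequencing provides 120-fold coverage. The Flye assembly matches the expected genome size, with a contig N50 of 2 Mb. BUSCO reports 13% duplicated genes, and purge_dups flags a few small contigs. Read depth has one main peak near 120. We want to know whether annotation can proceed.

Begin with how reads sample a genome. At total coverage C, each haplotype of a diploid supplies about C/2. Where the two agree, their reads form one path of depth C. Where they diverge strongly, they form two paths of depth C/2, so genes appear twice and contigs stop at the junctions.

Deleting one path's contig afterwards leaves those stops in place. Deleting its reads removes the junctions from the next assembly. It follows that, when one purge fails in a heterozygous diploid, one should align reads to both paths, discard those on flagged haplotigs, and assemble again until none are flagged. Depth in treated regions becomes C/2, which must suffice for assembly and requires new cutoffs. Because filtering can also remove useful reads, one selects the best round by contiguity, duplication and completeness.

Every part of that argument requires two haplotypes. This tissue is haploid and descends from one spore, so it has only one. There are no allelic junctions to remove. Two real copies of a gene will each have depth C and will add nothing beyond the true genome size, which agrees with the peak at 120 and the assembly's length. The duplicated BUSCOs are therefore best read as paralogs, and discarding their reads would erase real genes.

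The ordinary workflow applies.

1. Record the assembly's size, N50 and BUSCO scores, and compare with related mosses under the same settings.
2. Examine the few flagged contigs, retaining real repeats and removing only demonstrable artefacts.
3. Screen for microbial contaminants and separate the organelle sequences.
4. Polish with the full read set.
5. Confirm even coverage and undiminished completeness.
6. Mask repeats, annotate with the paralogs retained, and map the transcripts.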